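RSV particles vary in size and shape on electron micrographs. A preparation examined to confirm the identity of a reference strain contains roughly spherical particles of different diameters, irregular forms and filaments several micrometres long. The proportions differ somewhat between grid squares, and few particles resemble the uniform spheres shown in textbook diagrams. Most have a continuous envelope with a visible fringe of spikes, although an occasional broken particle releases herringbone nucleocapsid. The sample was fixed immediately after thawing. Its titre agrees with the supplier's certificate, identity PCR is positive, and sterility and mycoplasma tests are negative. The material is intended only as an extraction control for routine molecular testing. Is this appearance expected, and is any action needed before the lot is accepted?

Yes, this appearance is expected, and the lot can be accepted without further testing.

RSV is naturally pleomorphic. It buds largely as filaments, which can reach several micrometres, and preparations also contain irregular and roughly spherical particles of widely varying diameter. Textbook spheres are a simplification. Differences between grid squares reflect uneven adsorption and staining, and a few broken particles are normal after freezing, thawing and drying onto a grid. The spike fringe and herringbone nucleocapsid are both typical, although related viruses look similar, so it is the PCR that establishes identity.

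An extraction control needs to supply a consistent amount of the correct RNA, ideally inside particles so that lysis is tested too. Mostly intact envelopes, the expected titre and clean contamination tests all support that use.

Record the morphology as "pleomorphic enveloped particles, including filaments, consistent with RSV" and file a representative image with the certificate and test results. When putting the lot into service, mix it well, make single-use aliquots for storage at minus 80°C, and establish its Ct range as you would for any new control.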